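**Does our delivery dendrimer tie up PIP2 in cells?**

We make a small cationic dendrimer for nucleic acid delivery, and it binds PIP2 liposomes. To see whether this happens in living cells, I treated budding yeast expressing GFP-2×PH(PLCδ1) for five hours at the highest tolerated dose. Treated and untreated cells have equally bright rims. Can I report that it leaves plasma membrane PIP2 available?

**Best answer**

Not yet. That reporter binds tightly and probably shields PIP2 from competitors. Even neomycin, at doses that disturb PIP2-dependent signaling, can leave it in place for hours. Lower PIP2 partway first, then ask whether the dendrimer reduces labeling further.

1. Add galactose-inducible, myristoylated mammalian PI3K p110α, which converts PIP2 to PIP3, to your reporter strain. Build a kinase-dead control too. Enzyme strength matters most: the CAAX-anchored form depletes so much that little remains to lose.
2. Grow both strains in raffinose, then give them 2% galactose for five hours, with and without dendrimer. The active enzyme alone must give intermediate labeling. Adjust induction until it does.
3. Score the percentage of membrane-labeled cells in all four groups, counting over 100 cells per group in at least three experiments. Set final numbers from a pilot in the active strain.
4. Subtract treated from untreated for each strain. Sequestration predicts a larger drop with active enzyme. Tally membrane spots separately, since they suggest reorganization that need not be specific to PIP2.
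5. Check growth without the reporter, using soluble p110α, which is harmless alone. Spot serial dilutions on glucose and galactose plates containing a tolerated dose. Look for greater inhibition than with kinase-dead enzyme on the same medium. Repeat with PLC1 overexpression against empty vector. Calcofluor white or Congo red should show no such interaction, arguing against general wall stress.
6. For indirect support, see whether the dendrimer reduces the Ypk1 T662 phosphorylation induced by two hours of 2 µM myriocin.

Agreement supports reduced PIP2 availability, but you must measure total PIP2 to separate sequestration from depletion. The approach rests on neomycin alone, and shielding is inferred, so run 5 mg/mL neomycin alongside as a check. Use strains without kanMX, which confers resistance to it.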